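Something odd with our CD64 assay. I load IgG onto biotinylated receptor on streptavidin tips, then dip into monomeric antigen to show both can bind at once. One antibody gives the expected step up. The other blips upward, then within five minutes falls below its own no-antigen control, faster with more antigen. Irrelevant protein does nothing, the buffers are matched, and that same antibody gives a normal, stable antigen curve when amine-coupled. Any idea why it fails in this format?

Most likely, antigen binding makes this antibody come off CD64 faster. The blip is antigen binding, and the fall is the complex leaving. Dropping below the no-antigen control, only with the matching antigen, is strong evidence of IgG loss, and amine coupling would hide that because the antibody cannot leave. Subtracting the control won't correct it, since that sensor loses only free IgG, so take antigen kinetics from the amine-coupled format.

There are three explanations worth considering:

- Bound antigen may clash with the receptor or crowded surface, or otherwise destabilize the Fc interaction. A conformational change is possible but unproven. Even antibodies with identical constant regions can differ, so check each antibody and antigen pair. Try three- to fivefold less receptor, ideally with a single site-specific biotin. If the drop disappears, it was a surface effect.
- Antigen may prevent rebinding. On dense CD64, dissociated IgG is often recaptured, and a bulkier complex may be recaptured less efficiently. Add excess soluble, unbiotinylated CD64 during dissociation without antigen. If this mimics the drop, rebinding was propping up your control, and lower receptor density should narrow the gap.
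- The complex may stay bound but give a negative optical shift, since BLI reports layer thickness and a more compact layer can read lower. This is less likely with a monomeric antigen, and would call for a different readout.

The quickest first test is to measure what remains. After antigen or buffer, wash briefly and dip both sensors into an anti-light-chain F(ab')2 or nanobody that antigen doesn't block. Less binding after antigen supports real IgG loss, while equal binding points to an optical effect. Check that the antigen doesn't displace an unrelated IgG from CD64. Also run the antibody on anti-Fc capture sensors, where a normal rise that holds well beyond the plateau would point to the CD64 interaction. Protein A can show the same release more slowly, so if you use it, record for up to two hours.

To show simultaneous binding, reverse the format. Immobilize antigen, bind the antibody, then dip into 10 to 100 nM soluble CD64, including a no-antibody control and your well-behaved antibody. Use unbiotinylated receptor if these are streptavidin tips.

If CD64 binds poorly there too, compare IgG and receptor with and without saturating antigen by SEC-MALS or mass photometry. I would want that solution evidence before concluding that antigen also weakens CD64 binding away from a surface.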